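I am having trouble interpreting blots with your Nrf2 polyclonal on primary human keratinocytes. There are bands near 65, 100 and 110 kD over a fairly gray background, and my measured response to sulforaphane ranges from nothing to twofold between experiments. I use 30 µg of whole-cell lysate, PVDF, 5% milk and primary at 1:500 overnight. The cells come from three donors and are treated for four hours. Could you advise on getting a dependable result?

Nrf2 is most likely your 100 and 110 kD pair, since it runs well above its predicted 68 kD. The 65 kD band is probably nonspecific. I suspect background is obscuring the induction, with protein loss and culture differences adding variation.

1. Reduce the background by trying primary at 1:1,000 and 1:2,000, with secondary at 1:10,000 and four 10-minute TBST washes. A secondary-only strip will show which antibody causes the haze.

2. Harvest quickly, because Nrf2 turns over within minutes. Rinse with cold PBS, lyse directly in hot SDS buffer, and sonicate.

3. Match passage, confluence and feeding time. Try 5 and 10 µM sulforaphane from single-use aliquots for 1, 2 and 4 hours, with matched DMSO controls.

4. Identify the bands using 10 µM MG132 for four hours, with and without NFE2L2 siRNA. True Nrf2 should accumulate with MG132 and fall with knockdown.

5. Quantify the confirmed bands together on unsaturated images, normalize to total protein, and compare each donor with its own vehicle control.

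Start with vehicle, sulforaphane and MG132 on one blot. If only MG132 works, suspect the sulforaphane treatment and check NQO1 or HMOX1 by qPCR. If the signal stays weak, try nuclear extracts, and if MG132 still shows nothing, send us the images and lot number so we can investigate the antibody.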